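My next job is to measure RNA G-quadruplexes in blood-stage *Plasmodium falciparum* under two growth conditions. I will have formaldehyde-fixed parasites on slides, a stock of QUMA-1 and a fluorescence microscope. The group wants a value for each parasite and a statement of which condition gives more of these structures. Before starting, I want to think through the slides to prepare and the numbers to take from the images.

Most people would first draw an outline around each parasite and take its brightness as the answer, since the dye is RNA-selective in human cells. Here that would overstate the RNA signal. Fixed *P. falciparum* stains throughout, but much of the signal looks nuclear and is DNase-sensitive, and it is only partly RNase-sensitive. The evidence is limited and qualitative, so I have no factor to correct by. It comes from one strain, saponin-released and air-dried, and I need to see how my own preparation behaves.

These are my steps for each condition.

1. I'll prepare three parallel slides of fixed, permeabilised parasites.
2. I'll give one 0.12 U/µl DNase, another 5 U RNase A with 20 U RNase T1, and the third buffer alone, all for 1 h at 37°C.
3. I'll wash them three times for 5 min in PBS, with 1 µM QUMA-1 and 2 µg/ml DAPI in the final wash, then rinse in RNase-free water.
4. I'll use DAPI to find the nuclei and to confirm that the DNase digested the DNA.
5. I'll image matched stages without changing the settings, and compare each digested slide with its buffer partner.

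The reading matters most. If DNase takes away much of the fluorescence, total intensity cannot stand for RNA. Whatever RNase removes and DNase spares is my candidate quadruplex signal, although digestion cannot prove its structure. If neither enzyme removes the signal, I should suspect background or a failed digestion.

I can't rely on the antibody BG4 as a shortcut, because it binds DNA quadruplexes too. Nor would faint RNA staining let me say that RNA quadruplexes are absent.

I'll compare the conditions on RNase-sensitive, DNase-resistant signal alone. Any batch without the three slides goes into my report as dye fluorescence, with no claim about RNA quadruplex abundance.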